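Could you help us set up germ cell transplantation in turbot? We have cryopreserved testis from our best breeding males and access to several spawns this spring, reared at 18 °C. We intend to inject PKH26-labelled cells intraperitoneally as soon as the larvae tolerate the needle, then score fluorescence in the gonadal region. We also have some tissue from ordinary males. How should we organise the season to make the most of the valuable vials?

Use the ordinary tissue to find the best recipient stage before you thaw anything valuable. Immature immunity makes very young larvae appealing, but it does not ensure colonisation. In Senegalese sole, the stage to choose is the start of metamorphosis, and going much earlier or later can more than halve incorporation. That guidance rests on limited evidence, and the sole landmarks of day 10 and 5.2 mm at 22 °C cannot simply be applied to turbot.

1. Examine larvae daily, recording length and eye position.
2. From each spawn, inject groups before metamorphosis, at its onset, near its end and afterwards. Keep the cell preparation and dose constant.
3. Rear replicate batches beside uninjected siblings of matching age, which will reveal background deaths and autofluorescence.
4. After three weeks, divide the larvae with labelled cells in the gonadal region by the larvae examined. Record survival separately.
5. Commit the valuable vials to the stage at which survival multiplied by incorporation is consistently highest.

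You will still need to raise recipients to maturity to learn whether they make donor gametes.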